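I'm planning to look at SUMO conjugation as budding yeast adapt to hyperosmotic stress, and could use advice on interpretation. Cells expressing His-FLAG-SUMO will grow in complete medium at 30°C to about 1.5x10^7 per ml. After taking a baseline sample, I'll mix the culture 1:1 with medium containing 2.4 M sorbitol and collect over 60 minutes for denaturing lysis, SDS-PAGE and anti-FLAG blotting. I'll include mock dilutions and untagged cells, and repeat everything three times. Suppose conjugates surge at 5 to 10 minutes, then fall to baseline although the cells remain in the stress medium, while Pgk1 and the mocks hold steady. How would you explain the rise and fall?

Your mixing step gives 1.2 M sorbitol, which pulls water out of the cells within seconds. The sorbitol is barely consumed over an hour, but the cells activate Hog1, retain and synthesise glycerol, and regain volume over tens of minutes. Their internal stress can therefore subside while the medium stays the same.

The addition also halves cell density, supplies fresh nutrients and could shift temperature, but your mocks cover those effects provided both media are prewarmed. They don't reproduce sorbitol's density and viscosity, which slow pelleting, or the downshock that a water wash would give stressed cells. Since SUMO proteases act quickly, slow harvesting could blur the peak, so collect rapidly without washing, or quench directly in TCA. To explain the whole fall, though, handling would have to strip conjugates selectively from late samples and happen to leave them at baseline. That is unlikely with prompt denaturation, and steady Pgk1 argues against general sample loss.

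I would read this as a transient sumoylation response that switches off as the cells adapt. Shrinkage and crowding initially favour conjugation over removal. As glycerol restores water balance, that drive fades and the Ulp SUMO proteases return conjugates to baseline, possibly with some contribution from degradation. The blot alone cannot tell faster attachment from slower removal, and a few abundant substrates could supply much of the signal. To test the link to adaptation, try hog1Δ or glycerol-deficient gpd1Δ cells, in which I would expect the conjugates to persist longer.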